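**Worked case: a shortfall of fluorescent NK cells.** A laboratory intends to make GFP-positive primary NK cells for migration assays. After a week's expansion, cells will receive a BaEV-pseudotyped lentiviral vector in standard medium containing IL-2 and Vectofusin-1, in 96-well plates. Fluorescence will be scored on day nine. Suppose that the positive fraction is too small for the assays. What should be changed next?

The plan attends to what goes into the liquid and takes the liquid itself as given. Yet any process that relies on particles docking at receptors happens within a fluid, whose physical properties may govern how many meetings are productive. If those properties are limiting, a larger dose buys disappointingly little.

Here the BaEV envelope has abundant receptors on the cells, but the medium, at about 0.8 centipoise (cP), is too thin for efficient transduction. The laboratory might wrongly blame its vector or its donors. As a matter of observation, transduction peaks near 3 cP, at around five to eight times the level in plain medium, and viability is not detectably affected. Longer contact with the receptor is a possible but unproven explanation.

The next attempt should replace the enhancer with methylcellulose, which works better and gains nothing from the combination. Prepare a 3% stock of the roughly 56 kDa grade, and time 0.1–0.8% dilutions through a capillary viscometer at 37°C. Viscosity in cP is approximately 0.69 × sample time / water time. Interpolate log viscosity against concentration to find 3 cP. The stock volume needed is final volume × target concentration / stock concentration. Expose 100,000 cells in 200 µL for 24 hours, wash with warm medium, and resume culture.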